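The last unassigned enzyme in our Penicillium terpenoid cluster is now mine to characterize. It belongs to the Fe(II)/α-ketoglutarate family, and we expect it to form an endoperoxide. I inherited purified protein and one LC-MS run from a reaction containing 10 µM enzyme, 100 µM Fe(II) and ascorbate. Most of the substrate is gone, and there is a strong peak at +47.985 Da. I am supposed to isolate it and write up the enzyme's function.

A quick write-up could report a perfectly solved structure for a compound that the enzyme never made. That reaction held roughly ten times as much iron as the active sites could bind. The excess Fe(II) can split an endoperoxide and set off a rearrangement that retains all three added oxygens. Accurate mass would not expose the change, and NMR would faithfully describe the isomer.

Before isolating anything, I will repeat the reaction with the iron left out, using protein purified without chelators so that its bound metal can support turnover. The inherited recipe will run next to it as a comparison. After an acid-free quench, I will overlay the +47.985 Da traces.

If they match, I can carry on with supplementation. If a different peak dominates without the supplement, that is the one to isolate, even at lower conversion. Blaming free iron would still be an inference, so I will expose a little of that product to Fe(II) and ascorbate alone and look for the inherited peak. I will also back up any peroxide assignment by hydrogenolysis, looking for a gain of 2.016 Da.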